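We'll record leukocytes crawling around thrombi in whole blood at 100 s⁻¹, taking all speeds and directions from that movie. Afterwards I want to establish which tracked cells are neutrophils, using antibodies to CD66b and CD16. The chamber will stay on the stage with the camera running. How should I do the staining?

You needn't fear mixing up the cells, since the running camera links each one to its track.

Staining normally means replacing the blood, and withdrawing a supply can extinguish any behaviour that depends on it. Around thrombi, washout slows neutrophils and removes their upstream preference, probably because the attractant fades when platelets stop arriving. That may well happen in your chamber. To mislead you, however, it would have to affect something you measure afterwards. Your movement data will already be complete, and a neutrophil that has lost its way is still a neutrophil.

Use an ordinary wash and stain. Flush gently with buffer containing calcium and magnesium until the red cells clear, introduce the antibodies at their titrated concentrations, incubate and rinse. Then image the same field and assign each cell's staining to its track.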